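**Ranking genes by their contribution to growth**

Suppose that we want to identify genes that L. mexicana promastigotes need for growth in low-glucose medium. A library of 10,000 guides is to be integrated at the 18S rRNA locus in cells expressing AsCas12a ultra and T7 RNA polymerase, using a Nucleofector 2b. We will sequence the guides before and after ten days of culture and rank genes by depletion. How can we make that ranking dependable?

Every guide count traces back to the cells that originally integrated that guide. When those founders are few, chance losses and the quirks of single clones can pass for growth defects, and deeper sequencing cannot repair this. A dependable ranking thus begins with millions of transfectants.

Routine Tb-BSF transfection supplies them slowly, despite Cas12a cutting. In this system the Lonza Basic Parasite kit protocol is about twenty times as productive per cell, transfecting roughly one cell in a hundred.

For each transfection, 10⁸ cells are suspended in 100 µL of kit reagent. They receive 10 µg of linear donor and 10 µg of T7-driven crRNA-4 template in 20 µL of ultrapure water, followed by one X-001 pulse in the kit cuvette.

An initial cuvette, plated immediately at limiting dilution under selection, gives the efficiency as −ln(proportion of empty wells) ÷ cells per well. The cuvettes required equal guides × coverage ÷ (10⁸ × efficiency), which is five for 500-fold coverage at 1%. Build the pool at the measured rate, confirm representation by sequencing, and score depletion for guides well represented at the start.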